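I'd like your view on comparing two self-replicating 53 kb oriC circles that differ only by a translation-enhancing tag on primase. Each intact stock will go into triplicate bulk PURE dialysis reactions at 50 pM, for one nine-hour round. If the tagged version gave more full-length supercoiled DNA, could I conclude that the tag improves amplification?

A small reporter could hide protein shortages, but you are testing complete circles.

Your design resembles those in which abbreviated templates exploit a shared enzyme supply. For that to distort yields, they must first form and then multiply. With large oriC circles they probably arise through breakage and religation, and become apparent after the second round of serial transfer.

You start with intact DNA and stop after one round, where ordinary bulk conditions work. So yes, a consistent increase would show that the tag improves amplification under these conditions. Keep your usual buffer, let replication intermediates finish, and quantify the supercoiled bands against a dilution series on 0.5% agarose. Divide output by input and compare the triplicates.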